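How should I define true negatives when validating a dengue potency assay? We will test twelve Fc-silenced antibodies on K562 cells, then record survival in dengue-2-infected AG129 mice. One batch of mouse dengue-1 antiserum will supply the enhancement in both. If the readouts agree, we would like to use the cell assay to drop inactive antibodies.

Both readouts share one antiserum, so agreement only supports predictions for that serum. In these mice, some antibodies that look inactive against a mouse serum are protective against a human one. Your true negatives could include them.

Add two or three human immune sera to the cell assay. Find each enhancement peak, then test there and threefold either side with strong and nonbinding controls. Combine suppression with neutralization for ranking, and confirm retained antibodies in mice. Define negatives separately for each serum, and hold antibodies with conflicting verdicts in reserve.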